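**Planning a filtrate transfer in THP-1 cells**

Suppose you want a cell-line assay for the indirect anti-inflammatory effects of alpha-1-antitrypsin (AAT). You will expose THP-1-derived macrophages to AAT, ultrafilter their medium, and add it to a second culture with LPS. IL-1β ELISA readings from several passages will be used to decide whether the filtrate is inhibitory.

**Usual approach.** Any pure AAT is dosed by mass, which overlooks differences between preparations. In human peripheral blood mononuclear cells (PBMCs), native Zemaira yields inhibitory filtrate, while oxidized Zemaira, Prolastin, and recombinant or affinity-purified AAT show no detectable activity. Check for the same dependence in THP-1 cells.

**Procedure.** Apply PBS-exchanged native Zemaira at 4 mg/ml for 30 minutes in serum-free RPMI. Collect the 3 kDa filtrate and incubate recipients in it for six hours with 1 µg/ml LPS. Compare IL-1β against filtrate from PBS-treated cells, confirm that AAT incubated without cells gives inactive filtrate, and run PBMCs as a positive reference.

**Cause.** Zemaira is rich in free thiols, and oxidation removes nearly all of them. Reduction during manufacture probably frees Cys232, allowing a small inhibitor to form with cells. That link is unproven, and another oxidation-sensitive property could explain the activity.

**Decision.** Either explanation leads to the same starting material, and thiol content alone cannot validate a replacement. Develop the assay with Zemaira protected from oxidants, and pilot other products against it.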